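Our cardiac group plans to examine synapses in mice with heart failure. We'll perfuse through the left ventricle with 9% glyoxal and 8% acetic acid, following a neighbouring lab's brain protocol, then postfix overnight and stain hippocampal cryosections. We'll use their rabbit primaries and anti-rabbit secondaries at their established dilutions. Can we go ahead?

Background from the animals' own immunoglobulin often worries people staining mouse tissue, but rabbit primaries avoid the need for anti-mouse secondaries. A borrowed recipe also makes me ask whether its additives are being applied to a tissue they weren't chosen for, where they may do harm. In mouse heart, this mixture weakens junction staining and shrinks the muscle, for unexplained reasons, so cardiac sections call for plain 3% glyoxal in PBS.

That problem requires a change of tissue, and you aren't making one. The heart is only your perfusion route. You will be staining brain, where acidified glyoxal is effective, with antibodies already established for that protocol.

Go ahead as written. Keep the acetic acid, postfix overnight, and stain with your neighbours' dilutions and normal controls.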